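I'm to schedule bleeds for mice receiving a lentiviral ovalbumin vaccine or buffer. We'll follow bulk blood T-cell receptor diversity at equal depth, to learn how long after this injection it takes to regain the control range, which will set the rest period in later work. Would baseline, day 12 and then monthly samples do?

Vaccine against buffer gives me pause, because it lumps the specific ingredient with everything accompanying it. Peptide arrays mislead that way, when apparent enzyme targets turn up with dead enzyme as well. Here, empty vector alone can lower diversity about tenfold, so ovalbumin may explain little of the dip.

But that only becomes an error if I assign the dip to ovalbumin. We want the recovery time from the whole injection, and the mice must wait equally long whichever ingredient is responsible.

I'll keep the two groups and book the proposed bleeds, continuing monthly until the vaccinated mice are back within the buffer group's range.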